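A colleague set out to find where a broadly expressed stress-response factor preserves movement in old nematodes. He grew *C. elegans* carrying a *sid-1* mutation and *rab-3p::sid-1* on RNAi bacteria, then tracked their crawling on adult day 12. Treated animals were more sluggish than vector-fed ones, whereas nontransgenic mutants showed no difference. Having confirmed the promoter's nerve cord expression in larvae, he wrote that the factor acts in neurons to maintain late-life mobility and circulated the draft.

**Review.** The tissue assignment is premature. Expression from *rab-3* can spread to the intestine around day 5, so these worms may have had a week of gut knockdown before tracking. Larval images come too early to show this, and nontransgenic animals lack its source. Because onset may vary among constructs, he should assay fluorescent reporter silencing in this strain's neurons and gut through day 12. He should also repeat the tracking with intestinal *nhx-2p::rde-1* rescue, where similar sluggishness would implicate the gut. For now, the draft should say neurons, intestine or both.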